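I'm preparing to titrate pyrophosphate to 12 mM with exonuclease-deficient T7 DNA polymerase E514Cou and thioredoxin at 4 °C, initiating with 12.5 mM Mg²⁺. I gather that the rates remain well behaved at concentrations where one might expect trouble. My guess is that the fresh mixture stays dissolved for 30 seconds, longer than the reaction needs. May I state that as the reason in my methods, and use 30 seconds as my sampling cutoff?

You can offer it as the likely reason, but it hasn't been proven, and 30 seconds is too approximate to serve as a cutoff. What you can say flatly is that this system, started with magnesium, gives single-exponential dATP release with rates on one hyperbola from 1 to 12 mM pyrophosphate. That extends well past the solubility limit of roughly 5 mM.

Keep pyrophosphate and metal separate until initiation, include 20 µM unlabeled dATP with the metal, and quench with 0.3 M EDTA. Get your cutoff by watching enzyme-free mixtures at 4 °C and noting when they first become hazy.

Your explanation also says nothing about whether enough magnesium remains free. Its decline could account for some of the leveling off. Run 12 mM pyrophosphate with another 5–10 mM Mg²⁺, balance the ionic strength, and time the haze in that mixture too.

Should the rate move, redo the series at constant free Mg²⁺. If it holds, publish the unscaled rates with apparent constants, and write that precipitation is "probably slower than the reaction."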